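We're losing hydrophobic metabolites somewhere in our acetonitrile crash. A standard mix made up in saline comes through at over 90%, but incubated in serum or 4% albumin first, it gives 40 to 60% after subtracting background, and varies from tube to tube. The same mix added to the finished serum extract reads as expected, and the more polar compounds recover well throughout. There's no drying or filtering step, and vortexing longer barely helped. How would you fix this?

I'd release the compounds from albumin with acid before precipitating it. Your controls point squarely to bound analyte being trapped in the pellet: acetonitrile collapses the protein into dense clumps almost instantly, and further vortexing does little to open them.

I'd try these in order:

- Acidify first, to 1% formic acid in the sample. Mix 50 µL serum with 50 µL of 2% formic acid, or 5.6 µL of 10% for less dilution. Vortex for 30 seconds, hold briefly and consistently on ice, then add four volumes of cold acetonitrile (400 or 220 µL) gradually while mixing. Acid probably loosens albumin binding, and dilution gives a finer precipitate. Less than 1% falls short, more adds nothing, and acidifying the finished extract is too late. Putting the acid in the acetonitrile also works, slightly less reproducibly. Check that acid-labile analytes survive, and watch polar ones such as amino acids, which can lose signal.

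- Change the solvent. Four volumes of methanol or 1:1 methanol/acetonitrile often recover bound metabolites better, and this is the first choice if acid is a problem. For very lipophilic compounds use isopropanol, accepting more phospholipid in the extract. Shake for 10 minutes at room temperature before chilling and spinning.

- Extract the pellet again. Break it up thoroughly in 200 µL methanol or isopropanol, sonicate for five minutes, spin and combine the supernatants. This costs time and some dilution.

To choose, run your current method, the acid pretreatment and the solvent swaps side by side, with five replicates each. Your spiked 4% albumin is a convenient test material, ideally fatty acid free to lower the background. Compare each against its own post-extraction spike, since the new conditions may change ion suppression. Look for recovery above about 85% with CVs below 10 to 15%, then confirm in serum, checking that endogenous peaks improve too. Finding the missing material in a re-extracted pellet from your current method would confirm the diagnosis.

If recovery stays low, move to a methanol/MTBE extraction for lipid-like compounds, or polymeric reversed-phase SPE of acidified, diluted serum for a defined panel.

Whichever you choose, add labelled internal standards to the serum 20 to 30 minutes before extraction, keeping their solvent below about 5% of the volume. Standards added with the acetonitrile never bind, so they can show excellent recovery while your analytes are being lost.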